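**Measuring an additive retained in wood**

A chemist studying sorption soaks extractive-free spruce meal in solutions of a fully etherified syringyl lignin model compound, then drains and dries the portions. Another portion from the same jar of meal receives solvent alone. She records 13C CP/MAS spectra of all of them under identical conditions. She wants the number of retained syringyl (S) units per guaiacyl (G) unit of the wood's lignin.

Subtracting a softwood spectrum causes trouble when it stands in for the G lignin of a hardwood. Softwood has a shoulder near 153 ppm that hardwood G lignin apparently does not match, so subtraction can remove real S signal and roughly halve S/G. Hardwoods are therefore better handled by fitting peaks at 153, 148.5 and 146.5 ppm with only amplitudes varying between samples.

Here, however, all the G lignin comes from the same jar as the reference. Its 153 ppm shoulder is present in both spectra and ought to be removed. Ordinary subtraction is appropriate, and the chemist proceeds as follows.

1. She processes every spectrum with the same line broadening, chemical shift reference and baseline treatment, and phases each carefully.
2. She scales the solvent-only spectrum to match each treated spectrum near 148 ppm. Etherified S units contribute little at that position.
3. She subtracts the scaled reference. The cellulose signal near 89 ppm should vanish too, which provides an independent check on the scale factor.
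4. She integrates the remaining band near 153 ppm to obtain A(S), representing carbons 3 and 5 of the additive's S units.
5. She integrates the whole band for G carbons 3 and 4 in the scaled reference, including its shoulder, to obtain A(G).
6. She calculates S/G = A(S) / A(G). Each area represents two carbons per unit, so no carbon-count factor is needed.

As in any cross-polarization measurement, the areas reflect amounts only if the components respond equally. A small molecule may relax or polarize differently from wood, so she confirms that the recycle delay is long enough and uses multiCP if the responses differ.

Laboratories have had mixed results with S/G estimates from such spectra, which makes a direct check worthwhile. She can add a weighed amount of the compound to meal of known lignin content and confirm that the calculation recovers it.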